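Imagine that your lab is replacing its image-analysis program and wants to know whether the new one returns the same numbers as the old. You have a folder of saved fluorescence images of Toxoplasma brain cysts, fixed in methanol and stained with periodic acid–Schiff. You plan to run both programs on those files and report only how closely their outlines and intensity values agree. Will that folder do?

Yes, it will. Some of you will remember that cysts fixed and stored in methanol at −20 °C give a weaker signal than cysts fixed in paraformaldehyde and kept in cold buffer. That causes trouble when brightness is read as an amount of amylopectin, especially if a time course mixes the two methods. It is why you would begin a new biological series with paraformaldehyde and stay with it.

But look at what is being compared today. Both programs receive exactly the same pixels, and nobody is inferring how much amylopectin a cyst contains. Whatever preservation did to an image, it did for both programs equally. If their answers differ, the explanation lies in the software or its settings.

So do the ordinary thing. Match the thresholds and background settings, run each file through both programs and pair the outputs cyst by cyst. Overlay the outlines, plot each intensity difference against the pair's mean, and inspect the disagreements. You need no new slides, so go ahead with the folder you have.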